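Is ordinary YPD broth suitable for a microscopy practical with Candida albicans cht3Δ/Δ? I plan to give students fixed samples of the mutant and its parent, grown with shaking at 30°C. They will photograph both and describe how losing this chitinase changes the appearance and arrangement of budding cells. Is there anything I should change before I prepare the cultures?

Yes, YPD broth suits this well. Without Cht3, daughters stay attached to their mothers in it, at either 30°C or 37°C, so the mutant forms clusters.

That causes trouble when someone needs cell numbers from colonies or cytometer events, because a whole cluster counts once. They should compare cells per particle with the parent and try Winge agar at 30°C, where the mutant shows no evident separation defect. Your students are meant to see what the deletion does, and those plates would hide it.

Grow both strains side by side in the same batch of broth and harvest them at the same stage. Fix and wash them identically, resuspend gently, and dilute enough that unrelated cells do not overlap on the slide. Code the tubes, then have students photograph random fields. For a numerical comparison, the class can count cell bodies in a few hundred particles per strain and divide cells by particles. Expect mostly single and budded cells from the parent, and larger groups from the mutant. Go ahead with your broth cultures.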